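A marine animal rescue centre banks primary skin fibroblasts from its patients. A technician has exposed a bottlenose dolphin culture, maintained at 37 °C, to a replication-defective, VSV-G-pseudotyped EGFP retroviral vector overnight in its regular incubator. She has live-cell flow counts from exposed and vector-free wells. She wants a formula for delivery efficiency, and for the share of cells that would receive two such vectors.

A stably green cell arises when a particle enters, its RNA is reverse-transcribed, and the resulting DNA integrates and is expressed. With mammalian retroviral vectors, this chain can succeed less often in the cool. That is why reptile cells kept near 26 °C may need 12–20 hours at 37 °C during infection. These dolphin cells already grow at 37 °C, so infecting them in their regular incubator was correct, and the ordinary calculation applies.

Suppose a fraction p of cells is transduced, and a fraction b of the remainder crosses the fluorescence gate through background alone. The observed positive fraction is then f = p + (1 − p)b. Rearranging gives p = (f − b)/(1 − b).

Take b from the vector-free wells and f from each exposed well, using identical gates, and average the resulting estimates. If two vectors infect independently, their probabilities multiply, so the expected double-positive share is p₁p₂, or p² at equal efficiencies. A well given both colours will check that assumption.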